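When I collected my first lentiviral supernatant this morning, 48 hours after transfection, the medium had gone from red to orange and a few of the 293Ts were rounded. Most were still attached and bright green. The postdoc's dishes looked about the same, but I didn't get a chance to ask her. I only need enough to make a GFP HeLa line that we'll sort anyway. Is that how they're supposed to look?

Yes, that's how they should look at 48 hours. The medium turns orange as a dense culture acidifies it, and some rounding is expected from transfection and VSV-G expression, which can also fuse a few cells. Mostly attached, bright green cells mean the transfection worked well. Cloudy medium or most of the monolayer floating off would be the warning signs.

This harvest should be plenty for a GFP HeLa line. Working under your lab's lentiviral containment rules, I'd carry on like this:

- Spin the supernatant at 500 × g for five minutes and pass it through a 0.45 µm PES filter, so that no green 293Ts end up in your line.
- Keep what you'll use in the next couple of days at 4°C. Freeze the rest at −80°C in single-use aliquots, since each thaw costs some titer.
- Seed about 100,000 HeLa cells per well in a six-well plate. The next day, add 0, 10, 30, 100, 300 or 1,000 µL of supernatant in a total of 2 mL with 8 µg/mL polybrene. This range saves you a separate titration.
- Change the medium the following morning and check GFP at about 72 hours, using the untransduced well to set your gate.
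- Expand a well that is roughly 10 to 30% positive, because most of its green cells will carry a single integration. If you only care about brightness, a higher dose is fine.

Sort after a week or so, once expression has settled and the cells have had the number of passages your facility requires. Collecting a pool of 100,000 or more positives averages out integration-site effects, and it's worth freezing a vial of unsorted cells in case the sort gets contaminated.

If you still have the producers and have refed them, you can collect again at 72 hours for a spare stock, though you probably won't need it.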